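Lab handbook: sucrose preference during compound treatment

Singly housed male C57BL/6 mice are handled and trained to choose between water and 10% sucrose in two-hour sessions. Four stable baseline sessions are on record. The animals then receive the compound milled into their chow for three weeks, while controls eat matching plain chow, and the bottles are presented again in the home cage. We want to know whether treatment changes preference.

Preference is a ratio, 100 × sucrose / (sucrose + water), so extra water lowers it even when sucrose drinking is unchanged. This causes trouble when an unfamiliar injection just before the session raises water intake, and such designs need daily vehicle injections beforehand. Here the compound arrives in food and nobody injects the mice, so the standard procedure applies.

1. Keep the four recorded sessions as the baseline. They were collected under the same testing conditions as the treatment sessions and need no replacement.
2. Test on schedule at the usual hour, with sucrose positions balanced across cages, so that time of day and side habits do not favor either group.
3. Weigh both bottles before and after the session, and subtract the loss from bottles on an empty cage. Drip can make up much of a small water reading.
4. Calculate each mouse's preference and compare the change from baseline between diets. The plain-chow group accounts for drift over the three weeks.
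5. Report both volumes beside the score, as usual, so that readers can see which fluid accounts for any difference.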